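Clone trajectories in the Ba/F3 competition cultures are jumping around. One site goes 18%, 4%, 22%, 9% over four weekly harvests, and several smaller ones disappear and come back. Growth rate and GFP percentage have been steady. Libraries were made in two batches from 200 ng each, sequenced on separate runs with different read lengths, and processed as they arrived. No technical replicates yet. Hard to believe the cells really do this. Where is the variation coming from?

My best bet is a batch effect in library preparation or processing, amplified by counting too few independent molecules. Steady growth and GFP don't exclude clonal shifts, but repeated fourfold to fivefold reversals are unlikely to be biological. Check first whether the 18% and 22% harvests share a batch or run, and the 4% and 9% share the other.

Different read lengths can change whether a junction maps uniquely, especially near repeats, and separate processing can split one site across neighbouring coordinates. Trim all the FASTQs to the shorter length and process them together with identical settings, merging sites within about 5 bp. Look for the missing reads among the multimappers and, less likely, among those rejected by any whole-read identity cutoff, since a flank that differs from the reference could pass at one read length and fail at another. If they failed that cutoff, realign with BWA-MEM, filtering on mapping quality and an intact junction instead. If the trajectories settle, you need no bench work.

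Next comes PCR bias, particularly if those percentages are read counts. Recalculate from UMIs or unique shear points (which can undercount dominant clones), if your method provides them, and compare totals per library. Although 200 ng represents about 33,000 mouse cells, poor ligation or cleanup can leave very few junctions. With 1,000 independent molecules, an 18% site should vary by only two or three percentage points, whereas with 30, swings approaching yours become plausible. Sampling probably explains the small clones regardless, so treat their absences as below detection. Deeper sequencing won't recover molecules that never entered the library.

If reanalysis doesn't resolve it, remake all four harvests in triplicate in one batch, starting from separate DNA aliquots of about 1 µg if available. Use UMI linkers and the fewest PCR cycles that work, and sequence them together. Scattered replicates indicate poor recovery, while tight replicates with a smooth trajectory implicate the original batches.

The most direct independent check is junction-specific ddPCR or qPCR for the big site on the four original DNAs, normalised to total vector copies. If that also zigzags, check for swapped samples or mixed-up flasks before believing the biology. For future harvests, carry one reference DNA through every batch so that drift is obvious.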